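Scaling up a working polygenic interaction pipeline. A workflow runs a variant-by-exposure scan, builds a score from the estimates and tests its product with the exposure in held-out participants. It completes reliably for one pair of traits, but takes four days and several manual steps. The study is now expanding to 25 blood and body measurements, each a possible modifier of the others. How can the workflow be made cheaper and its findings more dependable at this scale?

Change the final test before scaling up. These traits are heritable, so an interaction score times the measured exposure can detect an interaction that runs the other way, even in held-out data with sandwich errors. Put the exposure's additive polygenic score in the product instead, keeping the measured exposure as a main effect. This costs power, so confirm that each score predicts its trait, and treat hits seen only with measured exposure as unresolved.

The biggest saving is to stop scanning the whole genome for every pair. With 25 traits you have 600 ordered pairs, or over six years of serial running. I would run 25 additive scans, which also supply the exposure scores, and 25 variance scans in the training set, then test interactions only at each outcome's independent associated variants. That reduces millions of variants to hundreds or thousands. It will miss some interactions with little marginal signal, so check how much of your existing result it recovers.

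Cheaper still, test each outcome's additive score against all 24 modifiers. This detects general amplification of genetic effects and provides the baseline that an interaction score should improve on. Reserve full scans, using GEM or REGENIE on about a million HapMap3 variants, for pairs that look promising in training.

Do genotype QC, principal components and phenotype preparation once, and fix one split into training, tuning and test sets, keeping relatives together. Put every manual step into Snakemake or Nextflow, with a container, a table of pairs and restartable jobs. Profile one run first, because repeated reading and conversion of genotypes can cost more than the regressions.

For dependability, use sandwich standard errors throughout. Include main effects of the outcome's additive and interaction scores, a spline for the exposure, and covariate interactions with score and exposure. Handle medication consistently, and repeat hits on raw and transformed scales, since scale alone can create interactions. Set the test threshold beforehand, about 0.00008 for 600 tests, and seek replication in another cohort. Flag pairs linked by arithmetic, such as weight and BMI, and interpret the two directions of a pair together. A hit in only one supports that direction, provided the other had reasonable power.

Before launching, run your working pair and a few others unattended, alongside simulated outcomes with additive genetics, realistic trait correlations and unequal variance but no interaction. Add one-way interactions to check that direction is recovered, which isn't guaranteed. Simple permutation destroys the structure that causes false positives, so it is too easy a test to pass.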